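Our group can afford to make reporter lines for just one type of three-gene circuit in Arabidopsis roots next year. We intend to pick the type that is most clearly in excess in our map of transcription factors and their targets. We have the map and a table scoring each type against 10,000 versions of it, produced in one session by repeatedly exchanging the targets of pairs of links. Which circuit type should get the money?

The choice rests on the scores, so consider how they arise. An exchange turns A→B and C→D into A→D and C→B, leaving most circuits intact. Successive maps therefore tend to have similar counts.

For N independent counts with variance σ², the mean has variance σ²/N. Correlation adds covariance terms, giving approximately (σ²/N)(1 + 2Σρ), where ρ is the autocorrelation at each lag. Your maps are thus worth N/(1 + 2Σρ) independent ones. A session stuck among similar maps also tends to underestimate σ, inflating z = (observed − mean)/σ. It cannot reveal what it never visited, so compare distributions from at least four differently seeded sessions, adding exchanges if they conflict.

Exchanges also alter T, the total of connected triples. A count c and its concentration c/T can therefore favor different circuits. Decide which you mean before ranking.

Fund a type on this evidence only if its empirical tail probability, corrected for the number of types, passes in every session. If the sessions keep conflicting, these scores cannot make the choice for you.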